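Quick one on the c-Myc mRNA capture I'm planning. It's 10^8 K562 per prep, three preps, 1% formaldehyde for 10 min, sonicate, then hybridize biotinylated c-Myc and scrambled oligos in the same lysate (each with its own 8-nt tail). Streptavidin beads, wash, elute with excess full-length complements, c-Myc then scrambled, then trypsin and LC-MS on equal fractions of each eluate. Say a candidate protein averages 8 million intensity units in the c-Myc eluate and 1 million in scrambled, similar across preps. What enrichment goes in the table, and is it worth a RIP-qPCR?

My first check is supply. Assuming tens of copies per cell, I have roughly 10 fmol of c-Myc mRNA, against presumably tens to hundreds of picomoles of probe. Probe won't run out, and both oligos share any limit on bead capacity. An 8-nt toehold with excess complement should allow displacement within minutes, and any late c-Myc release would enter the scrambled eluate, understating enrichment.

Elution order concerns me more, because background leaching from the shared beads reaches the c-Myc eluate first. To produce eightfold alone, a protein would have to lose seven-eighths of its leachable pool during that step, a half-life of about 10 minutes in a 30-minute elution. Anything that loose should be largely removed by thorough washing under comparable conditions. Survivors with half-lives of an hour or more would give roughly 1.4-fold or less. I can check this in the same data, since ordinary background proteins should sit far below eightfold.

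Equal fractions are appropriate, because equalizing total protein could erase real enrichment.

I would enter 8-fold over scrambled (log2 = 3), noting the elution order. Yes, it merits RIP-qPCR, with IgG and an unrelated abundant mRNA to distinguish c-Myc preference from general RNA binding.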